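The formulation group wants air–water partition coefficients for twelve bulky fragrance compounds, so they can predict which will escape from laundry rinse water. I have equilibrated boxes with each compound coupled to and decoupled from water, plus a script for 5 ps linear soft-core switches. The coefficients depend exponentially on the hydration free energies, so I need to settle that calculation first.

Linear coupling expels water late, wasting work and degrading my coefficients. I'll keep soft cores and add enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

With A decoupled, I'll measure the mean μ and standard deviation σ of ΔU = U_B−U_A at both ends. Then I'll set E = (1−λ)μ_A + λμ_B and s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

Negative s pulls ΔU toward the moving offset, opening cavities earlier. I'll include that offset in the work, apply Bennett's estimator to both directions, and add μ_B before converting to coefficients.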